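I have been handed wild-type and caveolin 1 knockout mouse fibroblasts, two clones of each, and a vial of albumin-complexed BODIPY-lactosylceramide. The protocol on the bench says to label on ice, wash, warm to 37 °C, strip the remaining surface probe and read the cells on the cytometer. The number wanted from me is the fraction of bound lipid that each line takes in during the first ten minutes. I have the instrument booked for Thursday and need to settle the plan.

Is a cold pulse enough for these cells? It would fall short if I were looking for lipid missorted to lysosomes. Caveolae bud slowly, other routes probably carry most early traffic, and that defect emerges after hours of lipid excess. For that question I would load 5 µM probe for 3 hours at 37 °C and chase for 1 hour, checking the effect in our own clones because results differ between labs.

But my number concerns the first ten minutes of entry. Long loading would blend uptake, recycling and retention, and could not give me an initial rate. The bench protocol fits the job.

I will label on ice, wash, and warm samples for 0, 2, 5 and 10 minutes. Then I will chill them and remove surface probe with fat-free albumin. For each time, I will subtract the stripped zero-minute signal and divide by the signal from unstripped, unwarmed cells, corrected for autofluorescence. If the genotypes match, I will report similar early uptake. Thursday's booking can stand.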